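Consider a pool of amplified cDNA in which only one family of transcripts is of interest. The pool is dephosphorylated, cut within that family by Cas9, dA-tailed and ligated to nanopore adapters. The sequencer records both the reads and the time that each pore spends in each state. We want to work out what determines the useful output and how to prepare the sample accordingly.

A base pair weighs about 660 daltons and each molecule has two ends, so picomoles of ends ≈ 3 × micrograms ÷ mean kilobases. Short cDNA is therefore rich in ends. Each retains a 3′ hydroxyl after dephosphorylation, and the adapter supplies its own phosphate, so one strand can presumably still ligate. The motor-bearing strand cannot, leaving pores occupied unproductively.

It follows that those hydroxyls must go before cutting creates the wanted ends. Cap them with terminal transferase and ddGTP, inactivate, purify, dephosphorylate and cut. Then digest Cas9 to uncover the end it shields.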